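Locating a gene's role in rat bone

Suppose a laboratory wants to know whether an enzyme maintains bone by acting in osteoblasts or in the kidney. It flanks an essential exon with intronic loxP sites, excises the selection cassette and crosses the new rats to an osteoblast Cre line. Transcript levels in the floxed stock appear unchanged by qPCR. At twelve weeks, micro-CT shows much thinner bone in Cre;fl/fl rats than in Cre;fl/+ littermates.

These scans cannot yet distinguish the two sites. Even a carefully built floxed allele can be nearly null throughout the body while still yielding a qPCR product. Scan age-matched Cre-negative fl/fl and wild-type rats, and measure the enzyme protein in bone and kidney. Normal protein and bone without Cre support a requirement in the recombined lineage. Intermediate thinning means that only the further loss belongs to local deletion. Equal thinning with and without Cre indicates a constitutive hypomorph, and locating the requirement then takes a better allele or tissue-specific rescue.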